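Mice carrying human antibody receptors are meant to reveal whether human antibodies protect against tuberculosis. Even without treatment, however, they can have unusually low lung counts two weeks after infection. This unexplained head start may mask a benefit.

A fly stock that activates transgenes in glia is meant to reveal what those cells do. Yet it can halt the breakdown of nerve-muscle junctions with no blocking transgene present, also for unknown reasons, exaggerating the role of glia. Both supposedly neutral tools move the quantity being measured.

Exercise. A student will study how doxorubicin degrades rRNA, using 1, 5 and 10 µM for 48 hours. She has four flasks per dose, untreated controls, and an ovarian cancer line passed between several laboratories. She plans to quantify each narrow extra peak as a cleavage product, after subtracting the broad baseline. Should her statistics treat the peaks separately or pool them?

Solution. Both analyses presume that her well-travelled line, like the mice and flies, adds nothing to the readout. If it harbours Mycoplasma, the narrow peaks themselves may depend on infection, and either analysis would lend false support to precise cutting by the cell. The animals' quirks show up in baseline controls, but hers may not, since infected cultures can have intact rRNA when untreated.

She needs a direct test. Clean cells typically respond with diffuse fragments, the very signal she means to subtract, so sharp peaks should prompt Mycoplasma PCR of her cultures before interpretation. A positive result means repeating with clean or cured and retested cells. She should then analyse one index per flask: all abnormal area, including the smear, over the combined 28S and 18S areas, normalized to matched controls.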